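Reading a thirty-minute trace in haste, I'd say that horse neutrophils make a poor oxidative burst. I'd be wrong, because the light signal from stimulated blood is still climbing. It peaks near an hour, much later than reported for pigs or deer. Nobody knows why, and protocols may contribute. What carries over is that a window sized for quick responders turns lateness into apparent weakness.

Now for my own job.

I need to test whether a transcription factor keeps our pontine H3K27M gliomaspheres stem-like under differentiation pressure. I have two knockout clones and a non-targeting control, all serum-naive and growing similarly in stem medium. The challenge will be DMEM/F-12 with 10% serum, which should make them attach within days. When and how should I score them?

It's tempting to let the fastest visible event set my window. But attachment is only the opening stretch of the trace, and my equivalent of the horse's peak is sphere regrowth. In these cultures, that can follow two to three weeks of cell death. Before then, controls and knockouts look much alike, and I'd underrate the factor. Unlike the rising light signal, a dying culture won't encourage me to wait.

I'll therefore commit to at least four to five weeks in serum, starting with a million cells per T25 and returning floaters when I feed. A control pilot will fix the day for counting re-emerged spheres. For expression, spheres and adherent cells go into separate tubes at week ten. Attached controls can turn the factor off, so pooling would blur the difference.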